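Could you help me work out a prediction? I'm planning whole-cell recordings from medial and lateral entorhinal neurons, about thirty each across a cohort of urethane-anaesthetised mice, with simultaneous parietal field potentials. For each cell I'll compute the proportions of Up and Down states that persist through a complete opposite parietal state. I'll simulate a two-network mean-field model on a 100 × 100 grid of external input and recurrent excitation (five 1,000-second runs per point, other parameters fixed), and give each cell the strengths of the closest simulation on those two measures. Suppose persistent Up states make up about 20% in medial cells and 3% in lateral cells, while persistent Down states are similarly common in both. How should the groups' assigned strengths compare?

The medial cells should be assigned stronger recurrent excitation than the lateral cells, with broadly similar external input strengths.

A persistent Up state requires the entorhinal network to keep itself active after cortical drive falls away, which is what recurrent excitation provides. A persistent Down state occurs when a cortical Up state fails to ignite a quiet network. There is little activity for recurrent connections to amplify at that point, so this depends mainly on external input. Similar persistent Down rates therefore place the groups at similar input strengths, and 20% against 3% separates them along the recurrent axis. The parameters interact somewhat, so a small input difference is possible, and the roughly sevenfold difference in persistence may need only a modest change in recurrence because state lifetimes depend steeply on it.

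Could a different matching rule change this? It would need distant parts of the grid to give nearly the same pair of proportions, or the groups to be barely separated. Here the two measures constrain the two parameters in different directions, the grid is fine, and 5,000 simulated seconds supply roughly a thousand or more cycles per point. Another sensible distance measure would move individual cells a little, especially those with almost no persistent events, but should not reverse the ordering produced by a 17-point gap.

Expect two clouds that largely overlap in external input, with the medial cloud shifted towards higher recurrent excitation.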